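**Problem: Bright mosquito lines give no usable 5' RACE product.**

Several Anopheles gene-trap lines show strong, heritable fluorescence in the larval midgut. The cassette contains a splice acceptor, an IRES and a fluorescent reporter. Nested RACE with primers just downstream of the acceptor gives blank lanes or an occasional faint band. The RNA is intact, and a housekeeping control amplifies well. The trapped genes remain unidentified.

**Possible cause:** The mature RNA lacks your primer sites. Splicing can pass over the intended acceptor and use a cryptic one immediately ahead of the reporter, deleting the IRES without abolishing fluorescence. Extra cycles may merely amplify rare, correctly spliced molecules.

**Remedy:** Make fresh cDNA with an antisense primer 200–300 bases into the reporter's coding sequence. Run the outer PCR from positions 120–180 and the inner PCR from 50–100, avoiding sequence shared with the transformation marker. Sequence even bands that look too small to contain the IRES. Starting in the reporter, compare each product backward against the cassette. Cut where they diverge, and map the remaining host sequence.

**Verification:** Look for an AG immediately before the breakpoint in the cassette and a splice donor on the host side. Use flanking genomic PCR to establish that the insert is downstream and faces the right way. If the IRES is gone, translation may depend on the host frame.

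**Caveat:** This primer layout is inferred from limited sequencing evidence. Check the junction in several independent lines.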